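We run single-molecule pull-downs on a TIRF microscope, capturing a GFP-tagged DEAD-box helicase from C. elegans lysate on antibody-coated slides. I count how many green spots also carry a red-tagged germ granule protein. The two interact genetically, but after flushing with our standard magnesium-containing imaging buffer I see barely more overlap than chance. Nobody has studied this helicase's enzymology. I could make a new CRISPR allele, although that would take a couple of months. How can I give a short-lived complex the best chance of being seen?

First, lyse your existing wild-type helicase strain with 1 mM EDTA and no added magnesium or ATP, and maintain those conditions through imaging. The complex may be coming apart during ATP turnover. Taking away the magnesium that hydrolysis depends on may hold together what formed in the worm.

Postpone the allele. The obvious edit would be the E→Q change in motif II that makes Vasa a trap. In a different family member, it can block hydrolysis and retain RNA yet bind the protein partner less well, leaving you with even fewer red spots.

1. Make up the EDTA in 30 mM HEPES-KOH, pH 7.3, with 150 mM potassium acetate, 5 mM DTT, 0.1% NP-40 and protease inhibitors. Test that your antibody surface survives the DTT.
2. Lyse two more aliquots of worms, exchanging EDTA for 5 mM magnesium acetate in both and supplementing one with ATP or AMP-PNP. Your partner could need a nucleotide-bound helicase, or nucleotide could push it off.
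3. Load separate chambers and allow one hour at 4°C for capture, diluting enough to resolve single spots. Give each condition a control lysate containing free GFP and the red partner.
4. Flush three times with the matching buffer and image promptly, after the same delay for every chamber. Do not let your old imaging mix reintroduce magnesium.
5. Divide colocalized spots by total green spots, subtract chance overlap, and take forward the condition with the greatest enrichment over its control.
6. Back up a positive result by immunoprecipitating the endogenous partner and probing for the helicase, and by a pull-down with purified enzyme.
7. If you eventually make the allele, switch to it only if it scores above wild type in this assay.

Chelation has only a slim record, from bead experiments in insect cells, so these chambers are your test of it. It will not suit a complex held together by divalent metals, and any later unwinding assay will need magnesium restored.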